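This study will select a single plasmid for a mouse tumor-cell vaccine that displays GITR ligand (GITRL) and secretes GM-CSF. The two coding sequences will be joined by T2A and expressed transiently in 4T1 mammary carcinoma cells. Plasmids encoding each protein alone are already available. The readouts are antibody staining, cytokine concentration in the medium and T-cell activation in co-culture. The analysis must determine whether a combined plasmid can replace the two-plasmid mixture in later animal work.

Normal secretion from a 2A construct does not show that its other product has reached the cell surface. A type II membrane protein such as GITRL may be almost absent from the surface when encoded after a secreted partner. Ligand-first is therefore our default, even though ligand-last would preserve the native receptor-binding end. This choice rests on limited evidence from 4-1BBL and IL-12, with no established mechanism, and will be checked for our pair.

**Constructs.** The primary candidate will contain a Kozak sequence, full-length GITRL without its stop codon, T2A, and GM-CSF with its native signal peptide and a stop codon. GITRL will retain its signal anchor and receive no added signal peptide. Its extracellular T2A remnant of about twenty residues is accepted. The opposite order will be built as a comparator.

**Transfection.** Each candidate and the two-plasmid reference will be delivered at the same total DNA mass in independent replicate transfections. Empty-vector cells will define the staining gate.

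**Expression.** Samples will be collected at approximately 48 hours. The primary endpoint is the percentage of live, unpermeabilized cells positive for GITRL by flow cytometry. GM-CSF will be quantified by ELISA in medium from the same wells. Each endpoint will be reported separately, relative to the reference.

**Selection.** An order that loses either product will be rejected. No GM-CSF value, however high, will compensate for missing surface ligand.

**Function.** Remaining candidates will be tested in T-cell co-culture, because comparable expression does not ensure comparable potency. Low activity will prompt an immunoblot for uncleaved product, and a cost from the remnant will be considered. Reduced co-culture activity will not by itself exclude a well-expressed candidate from animal testing. A nonsignificant difference from the reference will not be reported as equivalence.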